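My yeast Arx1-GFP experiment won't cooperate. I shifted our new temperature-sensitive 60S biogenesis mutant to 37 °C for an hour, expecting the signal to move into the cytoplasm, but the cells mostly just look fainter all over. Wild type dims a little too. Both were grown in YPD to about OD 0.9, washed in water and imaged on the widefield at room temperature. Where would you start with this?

I'd start with the culture and handling, since wild type dims too. At OD 0.9 in YPD, ribosome production may already be slowing. A heat shift transiently represses it further, and a water wash starves the cells of glucose, which lowers cytosolic pH and can dim GFP. Room temperature imaging may also let a reversible mutant recover within minutes.

Grow both strains at 25 °C in synthetic complete medium with 2% glucose, keeping them in log phase overnight and shifting at OD 0.3 to 0.5. Add extra adenine if they are ade2. Shift in a shaking water bath and sample at 0, 30, 60, 120 and 180 minutes, as many alleles need more than an hour. Spin briefly, resuspend in the same warm medium and image on a heated stage, or within about three minutes. Focus in brightfield to avoid bleaching.

The next possibility is that the experiment worked. A compact nuclear signal spread through a much larger cytoplasm often just looks faint, especially on a widefield. Measure the nuclear to cytoplasmic ratio in about 100 cells per condition, ideally with a red nuclear marker, and subtract autofluorescence using an untagged strain. A ratio that falls further than in wild type, with similar total fluorescence, means redistribution.

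If total fluorescence drops, run an anti-GFP blot before and after the shift. Unchanged full-length protein points to a fluorescence problem, while a weaker band or free GFP points to reduced expression or degradation. In either case, try 34 or 35 °C if that still restricts growth.

Include a positive control, such as drg1-18 at 37 °C or diazaborine-treated wild type, which needs no heat. If that relocalises Arx1 and your mutant doesn't, your defect may lie before export or leave Arx1 recycling intact. I'd then check Rpl25-GFP for nuclear retention and run a polysome profile to confirm a 60S deficit under these conditions.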